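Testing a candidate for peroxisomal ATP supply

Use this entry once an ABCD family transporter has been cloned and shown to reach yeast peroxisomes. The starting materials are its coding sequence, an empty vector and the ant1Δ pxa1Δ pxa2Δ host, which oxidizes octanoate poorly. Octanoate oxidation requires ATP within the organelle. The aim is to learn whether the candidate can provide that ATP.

Octanoate oxidation rates depend on the fatty acids present during growth, even after cells are washed. The usual inducer, oleate, yields oleoyl-CoA, which apparently competes with ATP and conceals ABCD2 and ABCD3 activity. Step 2 is therefore the critical one.

1. Express the candidate from CTA1 or another promoter that needs no oleate, so that it stays on. Preculture for a minimum of 24 hours in selective 0.5% glucose.
2. **Grow on ethanol without added fatty acids**, overnight at 28°C. Combine 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate (pH 6), required supplements and 2% ethanol. Exclude Tween 80, which contains esterified oleate. Oxidation capacity remains adequate. Good Ant1p or ABCD1 controls do not justify using oleate, because both tolerate it.
3. Wash away the medium and resuspend at OD600 1 in glucose-free 9 g/L NaCl to standardize the input.
4. Make a tenfold dilution in saline containing 10 µM [1-¹⁴C]octanoate and 50 mM MES (pH 6). Incubate for one hour at 28°C, sealed to retain CO₂.
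5. Stop with perchloric acid and trap CO₂ overnight in NaOH. Label enters both fractions, so calculate (labelled CO₂ + acid-soluble products) / (time × cell number). Compare with medium-matched empty vector.
6. Grow parallel cultures with the preferred fatty acid (oleate for ABCD2 or ABCD3, 100 µM C22:0 for ABCD1). Competition predicts less gain. This is indirect evidence, since purified transporters have not been shown to behave this way and carbon sources also affect expression and metabolism.
7. Verify positives with peroxisomal ATeam, because oxidation also requires CoA and only ABCD1 of these three has sensor support. Read cells in MES with 2% glucose. After background correction, take the active sensor's 527/475 nm ratio minus the nonbinding sensor's. Confirm similar cytosolic ATP with a cytosolic sensor.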